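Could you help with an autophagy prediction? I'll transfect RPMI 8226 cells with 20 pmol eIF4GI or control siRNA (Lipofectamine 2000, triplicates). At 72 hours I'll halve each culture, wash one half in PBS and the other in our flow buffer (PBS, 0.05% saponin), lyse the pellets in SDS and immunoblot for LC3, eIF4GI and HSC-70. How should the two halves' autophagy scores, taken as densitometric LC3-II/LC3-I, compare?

Both halves begin with the same autophagic state, so any systematic difference must arise during washing. A few minutes in PBS could begin a starvation response, but that exposure is brief and shared. The important difference is saponin, which permeabilises cholesterol-rich membranes in these unfixed cells.

A 0.05% solution contains 500 µg of saponin per millilitre, against roughly a few micrograms of cholesterol per million cells, so the detergent will not run out. Pores form within seconds to minutes. LC3-I is a soluble protein of roughly 15 kDa that can diffuse across a cell in seconds, whereas a wash and spin take about five to ten minutes. Much of it will therefore leave with the discarded supernatant. LC3-II is anchored to membranes through phosphatidylethanolamine and will largely stay in the pellet.

The ratio thus loses its denominator without any gain in LC3-II. As a rough illustration, losing 80 to 90% of LC3-I would raise the score five- to tenfold, and even losing half would double it. That is enough to rival or exceed a plausible effect of eIF4GI knockdown. Normalising to HSC-70 would not repair the measurement, since much of it is also soluble and can leak out. Some eIF4GI may escape too, making these pellets unreliable for judging knockdown.

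The saponin-washed halves should show markedly higher LC3-II/LC3-I scores with both siRNAs, possibly becoming unquantifiable as LC3-I approaches background, despite having no more autophagy. For equal cell numbers, the blot should show a faint LC3-I band and a broadly unchanged LC3-II band. The PBS-washed halves should be used for the knockdown comparison, preferably measuring LC3-II against HSC-70 with and without bafilomycin A1 to assess flux. Blotting the saved saponin wash for LC3-I would confirm the extraction.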